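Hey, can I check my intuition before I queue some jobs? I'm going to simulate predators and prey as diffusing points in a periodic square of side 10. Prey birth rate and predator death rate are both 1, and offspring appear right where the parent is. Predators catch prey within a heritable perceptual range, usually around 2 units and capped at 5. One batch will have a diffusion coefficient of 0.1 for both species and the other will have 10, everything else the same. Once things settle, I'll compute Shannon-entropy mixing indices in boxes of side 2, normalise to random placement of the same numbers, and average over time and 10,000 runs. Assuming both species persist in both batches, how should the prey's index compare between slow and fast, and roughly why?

The detail that matters is that offspring appear exactly where their parent is. Births keep creating close pairs, while deaths remove individuals wherever they have wandered, so prey clump unless diffusion separates relatives quickly enough.

With your rates, a generation lasts about one time unit, and the typical displacement in that time is √(4Dt). At D = 0.1 that is roughly 0.6 units, well within a box of side 2, so families pile up in some boxes while predators empty others. At D = 10 it is roughly 6 units, over half the width of the domain, so families scatter and gaps refill within a generation. The perceptual range may evolve differently in the two batches and change abundances, but your normalisation handles the numbers, and a different range won't undo that tenfold difference in dispersal distance.

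So the prey's index should be clearly lower in the slow batch and close to 1 in the fast one. The exact slow value will depend on density and predation. Go ahead and queue them.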